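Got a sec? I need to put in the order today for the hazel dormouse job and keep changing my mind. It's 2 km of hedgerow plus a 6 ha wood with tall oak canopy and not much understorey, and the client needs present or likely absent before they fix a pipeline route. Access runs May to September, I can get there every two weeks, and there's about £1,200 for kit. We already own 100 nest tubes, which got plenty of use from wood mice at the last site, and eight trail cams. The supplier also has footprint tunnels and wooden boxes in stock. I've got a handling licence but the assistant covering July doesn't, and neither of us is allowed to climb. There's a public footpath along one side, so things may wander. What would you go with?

I'd order footprint tunnels. They generally detect dormice sooner than tubes or boxes, suit fortnightly visits, and don't normally need a licence, so your assistant can cover July.

Aim for 150 plus 20 spares, if the price allows: 100 along the hedge and 50 in the wood, 15 to 20 m apart. Hang them level on branches at about chest height, on the side away from the footpath, and number and map them. Run them from May to September, changing cards and refreshing the charcoal and olive oil ink every visit. Look for the triangular pad marks, and keep the cards as evidence.

The wood is your weak spot, because dormice may stay in the canopy. Target edges and any bramble, hazel or honeysuckle, and add your nest tubes as a free second method, leaving those unchecked in July. Search for gnawed nuts in September if there is fruiting hazel. Boxes would only be my choice for monitoring over several years, as uptake can be slow.

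One confirmed print means treating all connected habitat as occupied. A blank season supports likely absence in the hedge, but less strongly in the wood, so agree the design with the planning authority's ecologist now. Wood mice in your tubes or on the trail cams won't strengthen a blank, since a method can pick up one species readily and miss another. That varies with species and setup and may not apply here, so check each method's dormouse detection rate in similar occupied woods. If doubt remains, route around the wood or give it a second season with boxes.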